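Dear colleague,

Anyone editing cultured cells would assume that a permanent, harmless edit keeps its share of the dish. Yet after delivery with the polymer polyethylenimine, that share can shrink, probably because edited cells took up the most toxic reagent and fall behind their neighbours. Whenever a handicap falls unevenly, growth changes who is in the population. This brings me to your plan.

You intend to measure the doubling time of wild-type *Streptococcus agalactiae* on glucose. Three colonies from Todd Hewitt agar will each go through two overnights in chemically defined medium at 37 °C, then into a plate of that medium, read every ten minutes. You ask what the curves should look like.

They may look better than they should. Your handicap is the medium, possibly because it lacks fatty acids, and your lucky neighbours are mutants in *fabT*, which encodes the repressor of fatty acid synthesis. They can reach a fifth of the population or more within one to three cultures, although the evidence covers just one strain and recipe. You could overstate wild-type growth, and independent mutations could pull your replicates apart.

Unlike a single dose of polymer, the medium acts in every generation, so introduce it as late as possible. Grow each colony overnight in Todd Hewitt broth, subculture to an OD600 of about 0.4, and save a pellet. Wash twice in sugar-free defined medium and inoculate at about 0.05. Omit the first one or two doublings from your fit, then sequence *fabT* from the pellets and whole endpoint cultures, looking for mixed peaks.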